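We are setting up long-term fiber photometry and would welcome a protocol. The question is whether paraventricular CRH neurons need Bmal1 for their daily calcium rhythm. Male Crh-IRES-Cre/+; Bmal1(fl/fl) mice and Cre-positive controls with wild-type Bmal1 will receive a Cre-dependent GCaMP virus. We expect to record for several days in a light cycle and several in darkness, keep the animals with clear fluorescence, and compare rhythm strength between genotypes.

Stain for BMAL1 before you implant the cohort. A single Crh-IRES-Cre copy switches on viral reporters in these neurons yet leaves BMAL1 in them, so bright GCaMP can come from cells that still have the protein. Two copies remove it. This holds in C57BL/6JN males, but results differ between labs, and you need to know what happens in your colony.

1. Genotype the wild-type and knock-in Crh alleles separately, and set aside floxed males with no, one and two Cre copies.
2. To see CRH cell bodies, inject colchicine into the lateral ventricles, 1 µl per side at 1 µg/µl, a day (24 hours) before perfusion. Use the same circadian time for every perfusion, because BMAL1 rises and falls. CT 6 works.
3. Co-stain CRH and BMAL1, and compare the share of CRH neurons that retain BMAL1 at each dose. Check that the signal survives in adjacent cells and the suprachiasmatic nucleus.
4. If two copies prove necessary, raise Crh(Cre/Cre) controls without floxed Bmal1 and give them the same virus and implant. Their CRH neuron counts match those of one-copy mice. Evidence that their locomotion and corticosterone rhythms are normal is thin, so include enough to assess those and their calcium rhythms yourself.
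5. Base the main comparison on constant darkness. Without BMAL1, these neurons keep a calcium rhythm in a light cycle and lose it in the dark, so the light-cycle recordings alone would miss the defect.
6. Calculate daily amplitude and peak time for each animal, since a group trace cannot separate flat rhythms from mismatched peaks. Merge control genotypes only when all retain BMAL1 and have similar rhythms.

Record from heterozygotes if they show good deletion. If only homozygotes do, record from Crh(Cre/Cre); Bmal1(fl/fl) males and the matching Cre-only controls. If neither dose removes the protein, or those controls are abnormal, change how you delete the gene before committing to surgery.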